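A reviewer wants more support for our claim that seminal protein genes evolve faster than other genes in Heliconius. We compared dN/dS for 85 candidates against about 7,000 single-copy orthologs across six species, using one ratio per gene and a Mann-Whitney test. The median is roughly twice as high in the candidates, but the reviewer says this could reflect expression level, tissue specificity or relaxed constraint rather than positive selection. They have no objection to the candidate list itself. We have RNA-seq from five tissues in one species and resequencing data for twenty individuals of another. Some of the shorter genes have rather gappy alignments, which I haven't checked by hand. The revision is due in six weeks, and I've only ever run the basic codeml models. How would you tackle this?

I'd do a matched-control comparison and a McDonald-Kreitman analysis, which together answer the reviewer with data you already have. Faster evolution and positive selection are separate claims, and your current test only addresses the first.

1. Fix the alignments in week one, because errors inflate dN/dS. Realign candidates and background identically with PRANK in codon mode or MACSE, mask unreliable regions, and drop genes with under about 100 codons left or near-zero dS. Inspect all 85 candidates and the highest background genes, then repeat your comparison.

2. In week two, calculate expression level and tissue specificity (tau). Match each candidate to about five controls on these, length and Z linkage, and compare dN/dS. Back this up with a regression using the same covariates. If your tissues omit male reproductive glands, say so, since candidate expression will be underestimated.

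3. Spend weeks three and four on the resequencing data. Count synonymous and nonsynonymous polymorphisms and fixed differences against an outgroup distant enough to share little polymorphism, avoiding species that hybridize with yours. Remove variants below about 15% frequency to limit the effect of mildly deleterious mutations. Estimate alpha for candidates and controls as groups, bootstrapping over genes, since individual genes will have little power. Higher alpha supports positive selection, whereas higher pN/pS without higher alpha favors relaxed constraint.

4. If time allows, run codeml M8 against M8a on candidates and controls with false discovery rate correction. It's a small step from what you know, but six species give little power, so keep it supplementary.

Leave the last week for writing. If matching removes the difference, report that these genes evolve quickly, as similarly expressed genes do. If alpha is inconclusive, keep the rate claim and acknowledge relaxed constraint, which is expected for genes selected in only one sex.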